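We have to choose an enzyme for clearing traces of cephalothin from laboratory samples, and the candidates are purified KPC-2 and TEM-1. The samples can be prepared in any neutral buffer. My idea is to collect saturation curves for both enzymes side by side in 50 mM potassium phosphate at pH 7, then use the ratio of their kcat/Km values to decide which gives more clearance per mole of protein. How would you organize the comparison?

A shared buffer will not cancel out of that ratio. Phosphate competitively inhibits KPC-2 (apparent Ki roughly 7 mM), whereas the cephalothin efficiency of TEM-1 hardly moves between 10 and 50 mM phosphate. Your design would handicap one candidate severalfold.

Measure KPC-2 in 10 mM HEPES with 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0, where its kcat/Km should be around fivefold higher. Resist adding more HEPES, which also pushes Km up. Run TEM-1 in that mixture too, but keep its phosphate curves, because its Km roughly doubles in HEPES with salt. Neither buffer is neutral ground.

For each enzyme, repeat the curves in replicate over 10 to 100 mM of each buffer, at constant pH and with NaCl making up the ionic strength. Calculate the ratio separately within each condition, without attempting a correction from that approximate Ki.

Since you are free to set the sample buffer, choose the enzyme and buffer together, and do the clearance in the mixture that gave the winning efficiency.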